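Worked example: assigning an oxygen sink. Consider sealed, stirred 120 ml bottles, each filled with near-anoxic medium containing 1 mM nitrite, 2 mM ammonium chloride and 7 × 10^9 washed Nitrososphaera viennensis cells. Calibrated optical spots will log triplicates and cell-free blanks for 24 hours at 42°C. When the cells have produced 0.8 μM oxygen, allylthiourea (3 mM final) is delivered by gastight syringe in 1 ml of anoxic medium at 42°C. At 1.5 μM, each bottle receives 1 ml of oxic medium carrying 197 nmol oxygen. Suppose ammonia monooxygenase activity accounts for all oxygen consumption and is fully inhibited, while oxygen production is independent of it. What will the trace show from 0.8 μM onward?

Let's write the balance first: the slope of the trace equals oxygen production minus oxygen consumption. Oxygen has reached 0.8 µM, so production already exceeds what ammonia monooxygenase uses. Once we inhibit that enzyme, the consumption term becomes zero and the slope equals gross production.

Could the inhibitor also stop the source? In real cells we might wonder whether blocking ammonia oxidation cuts off the electrons needed to reduce nitrite to nitric oxide, the proposed precursor of the oxygen. Here, though, production is stipulated to be independent of the enzyme, so that coupling is excluded. Nitrite at 1 mM is also ample for making a few micromolar oxygen.

Could the injections distort the trace? The first replaces about 1 part in 120 with anoxic liquid, lowering oxygen by roughly 0.007 µM, and it arrives at 42°C, so the optical spot should see no thermal jump. Even if the second were at room temperature, it would cool the bottle by only about 0.2°C, briefly. Neither effect changes the shape we expect.

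Now we size the pulse. Dividing 197 nmol by 0.120 litres gives 1.64 µM. Adding that to 1.5 µM, with a tiny correction for displaced medium, gives about 3.1 µM. The bottles are full, so there is no headspace to take it up.

From 0.8 µM, then, we see the rise steepen as allylthiourea takes effect, with the increase in slope equal to the previous consumption rate. At 1.5 µM the trace steps up to about 3.1 µM over the mixing and sensor response time. It then keeps climbing at about the same rate as just before the pulse, for as long as production holds, with no drawdown of the added oxygen. Cell-free blanks given the same pulse should step up by about 1.6 µM and stay flat.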